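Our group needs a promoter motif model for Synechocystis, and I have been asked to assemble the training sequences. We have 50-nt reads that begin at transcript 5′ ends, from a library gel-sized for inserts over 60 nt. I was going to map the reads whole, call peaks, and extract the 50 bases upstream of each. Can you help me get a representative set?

Libraries like yours carry short molecules through the gel, and the sequencer reads past their inserts into adapter, sometimes in half the reads. Mapping reads whole can thus exclude entire promoters from your training set.

Find and remove the 3′ adapter, then map. Recover leftovers by stepping down their exact 5′ prefix length, stopping around 14–16 nt. Call peaks separately from full-length reads and adapter-verified short inserts, holding other rescues aside. These classes can mark different loci, so check each against known starts and compare their upstream motifs before combining them.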